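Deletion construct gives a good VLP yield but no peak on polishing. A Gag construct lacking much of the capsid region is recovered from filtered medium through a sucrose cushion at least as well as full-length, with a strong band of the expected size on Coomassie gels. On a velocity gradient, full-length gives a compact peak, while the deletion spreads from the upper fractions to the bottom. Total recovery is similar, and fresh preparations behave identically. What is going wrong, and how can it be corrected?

Most likely the deletion is released but no longer assembles into uniform particles, and it may make no VLPs at all. Capsid makes the lattice contacts that set particle size, while the remaining Gag can still bind membrane and RNA and probably leaves on membrane fragments, in vesicles or as aggregates. All of these can pellet through a cushion, so even a strong Coomassie band measures only sedimentable protein. Similar recovery and identical fresh preparations argue against losses or storage damage.

If so, the correction is in the construct. Restore the whole capsid and the adjoining assembly region (SP1 in HIV-1), and trim elsewhere, such as within matrix, keeping myristoylation and the late domain. The C-terminal capsid domain alone may not be enough: HIV-1 Gag lacking the N-terminal domain can be released well without forming recognizable particles, though this may depend on the expression system. Try two or three smaller deletions at domain boundaries.

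The second possibility is that real particles clump during pelleting. Test this by loading medium concentrated gently by ultrafiltration or onto a 60% iodixanol cushion. If a peak appears, stop pelleting this construct. Also confirm the band with an anti-Gag or tag blot against a mock preparation, since serum proteins can mislead on Coomassie, and make sure the antibody's epitope survives the deletion.

The quickest way to distinguish these is negative-stain electron microscopy of gently concentrated material and of upper, middle and bottom fractions, alongside full-length. Clusters of regular particles indicate clumping, whereas assorted vesicles or amorphous material indicate failed assembly. Confirm with thin sections of producer cells fixed at harvest. Full-length should show spherical buds and shells about 100 nm across, while broad, dense membrane patches alone point to defective assembly. Without a microscope, float the sample to equilibrium in iodixanol. Enveloped material of varied size should rise and band, while bare aggregates stay near the load. Proteinase K with and without Triton gives a second check on membrane enclosure, although Gag-laden vesicles could pass both tests.

If the material is enveloped and you can tolerate mixed sizes, purify it by density and test whether it does the job you need, but call it pelletable Gag until imaging shows particles. If you need a defined VLP, return to intact capsid, and screen future deletions by gradient profile and electron microscopy as well as pellet yield.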